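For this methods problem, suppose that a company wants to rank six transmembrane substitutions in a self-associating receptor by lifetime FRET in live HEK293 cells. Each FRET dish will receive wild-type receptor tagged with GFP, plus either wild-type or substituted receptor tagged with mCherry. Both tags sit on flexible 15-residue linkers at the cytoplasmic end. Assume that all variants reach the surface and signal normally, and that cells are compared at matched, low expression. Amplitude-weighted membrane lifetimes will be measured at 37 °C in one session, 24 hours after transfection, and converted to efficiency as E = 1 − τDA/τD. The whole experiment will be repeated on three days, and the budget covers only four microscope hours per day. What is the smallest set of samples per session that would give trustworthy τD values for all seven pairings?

We need τD to be the lifetime our donor would have in the same setting without an acceptor. All seven pairings use the same wild-type GFP receptor, so one donor-only dish is the obvious candidate. Let's see whether the partner could change that lifetime by some route other than FRET.

Could a substitution alter GFP's surroundings? If so, we would need a control with each untagged partner. But the substitutions are within the membrane on the other molecule, while our chromophore is shielded in its barrel on a flexible cytoplasmic linker. All variants reach the surface and signal normally, so we have little reason to expect different local pH or refractive index.

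What about self-association? Our donor-only dish will contain more GFP–GFP pairs than the FRET dishes. Transfer between identical GFPs depolarizes the emission but leaves the lifetime essentially unchanged, so we don't need an unlabeled partner to dilute those pairs.

Could autofluorescence mislead us? Amplitude weighting is sensitive to short-lived background, especially in dim cells. However, we are comparing membrane signals at matched expression, so the reference has a comparable background, and separate controls for each variant would not remove it.

That leaves drift. Temperature and time after transfection are fixed, and lifetimes should be stable over four hours on one instrument. We can't assume the same between days, so each session needs its own reference. Its error is shared by all seven efficiencies and cannot change their order within that session.

We should use one donor-only dish of wild-type GFP receptor per session, averaging its cells to give a common τD for the seven FRET dishes. We can be highly confident that this is enough.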